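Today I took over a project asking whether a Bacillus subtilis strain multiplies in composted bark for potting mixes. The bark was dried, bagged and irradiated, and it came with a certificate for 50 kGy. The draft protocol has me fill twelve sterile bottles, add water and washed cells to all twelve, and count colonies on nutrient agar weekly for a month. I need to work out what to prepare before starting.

All twelve bottles get cells, so nothing would show me what grows from the bark itself. The certificate only records a dose. Dry material can shelter radiation-tolerant organisms, and a moist month among dead microbes could let them overtake my strain. Ten cells per gram doubling twice daily would pass a million in nine days. I do not know whether this batch holds any, so I will test it.

I will wet and incubate some bark first, plate it repeatedly and keep the plates for at least a week. If colonies appear, I will autoclave all the filled bottles alike within a few days of inoculation and retest.

Either way, I need extra bottles receiving sterile water alone, handled identically and plated every week through the last, with the detection limit recorded. I will measure day-zero recovery and check each colony type from inoculated bottles by strain-specific PCR, since native bacilli could resemble mine.

If the controls stay clear and the colonies match, total counts will do. Otherwise, I can credit my strain only with the total multiplied by its confirmed fraction.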